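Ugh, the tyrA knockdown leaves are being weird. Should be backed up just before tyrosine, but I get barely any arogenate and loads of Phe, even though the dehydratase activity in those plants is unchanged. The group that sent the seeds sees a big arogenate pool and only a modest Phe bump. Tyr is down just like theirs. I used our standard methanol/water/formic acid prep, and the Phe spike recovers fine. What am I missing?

Your formic acid is very likely turning the arogenate into phenylalanine during the prep. Arogenate is extremely acid labile, losing carbon dioxide and water to give Phe with no enzyme needed. That explains the missing pool, the extra Phe despite unchanged dehydratase activity, and why your Tyr agrees with the other group's. The Phe spike recovers because Phe itself is stable, so it can't reveal this. Just omitting the acid isn't enough, since even unbuffered extracts convert much of the pool.

To check, split one batch of frozen powder, with wild type alongside, and extract half your usual way. For the other half, extract 30 to 40 mg in 400 µL of 2:1 methanol:chloroform for an hour on ice and spin cold. Per 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex, spin, freeze-dry the upper phase and redissolve in 100 µL of 80% methanol with 1 mM NaOH.

Then take an aliquot of the alkaline extract, bring it to about pH 1 to 2 with HCl, hold it at 37 °C for 30 minutes and neutralise it. If I'm right, the untreated alkaline extract will show arogenate and only a modest Phe rise, while acid will remove the arogenate and bring back the high Phe.

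Avoid heated drying, hold the autosampler at 4 °C and inject the same day. A formic acid mobile phase can convert arogenate on the column, but zwitterionic HILIC in acetonitrile/water with 5 mM ammonium acetate and 0.2% acetic acid is mild enough. Arogenate also converts in the spectrometer, so expect two peaks at m/z 164.071 in negative mode, both fragmenting like Phe. Identify Phe by its standard's retention time and use the later peak for arogenate, as it's much stronger than the intact ion.

If you can't get a good direct signal, estimate arogenate from the difference in Phe between acidified and untreated aliquots, using a separation that doesn't convert it. Should Phe stay high even with the alkaline prep, swap frozen tissue and protocols with the other group to separate growth conditions from analysis.

For now, treat your existing Phe values as Phe plus arogenate. Any phenylpyruvate numbers are suspect too, because acid converts prephenate in the same way.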